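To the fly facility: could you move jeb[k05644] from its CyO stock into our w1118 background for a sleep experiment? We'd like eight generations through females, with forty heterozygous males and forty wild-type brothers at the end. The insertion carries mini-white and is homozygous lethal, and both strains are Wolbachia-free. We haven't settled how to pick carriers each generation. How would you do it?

Since neither strain has Wolbachia, you can forget the common concern about passing it down the maternal line. Picking carriers needs more thought, because the convenient sign of a carrier is produced by any copy of the construct. When an inherited label has two sources, they look like one for as long as they travel together. Allow recombination, and a breeder can faithfully keep the label while losing the thing it stood for.

Your allele is known to have this problem. The balanced chromosome can carry a second, darker insertion, which comes away during backcrossing through females. Orange eyes go with the jeb insertion, and red with the other. Taking the reddest flies could have you studying sleep in animals with no jeb insertion, while pooling would give you a mixture. Both insertions are homozygous lethal, so that test wouldn't warn you.

We would compare eyes at matched age and sex in every generation, and start a separate line from each shade as soon as it appears. Once founders have bred, we'd genotype them with one primer in the transposon and one in jeb. We'd include a transposon-internal reaction and a genomic control, and test the original stock and w1118 alongside. An internal band without the junction band means an insertion elsewhere.

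We'd continue junction-positive lines until carriers produce a single pigmented shade, then retest. You would receive the confirmed line with its wild-type brothers, plus the red line as an extra control.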